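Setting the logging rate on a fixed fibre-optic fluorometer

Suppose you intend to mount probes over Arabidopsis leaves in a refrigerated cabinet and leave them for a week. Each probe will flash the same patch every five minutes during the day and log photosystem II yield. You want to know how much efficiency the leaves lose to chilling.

Attributing the whole logged decline to chilling could count an effect of the instrument as cold injury. Saturating-pulse measurements less than an hour apart are reported to inhibit chilled Arabidopsis substantially. The evidence is preliminary, and whether it holds for your probe's pulse settings needs checking.

Reset the logger to hourly. At the same time, keep matched plants under the same temperature and illumination, with no daytime flashes or darkening. Compare growth, predawn Fv/Fm and final ΦPSII, taking fluorescence from the monitored patches and equivalent patches on the spared plants. If the monitored plants come out worse, try logging less often and repeat the comparison.

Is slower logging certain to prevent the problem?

No. Neither the cause nor the frequency at which inhibition begins is known, and even hourly logging has not been shown to be harmless. That is why each schedule needs its own comparison.

Deploy the probes hourly with spared plants beside them, and allow five-minute logging only if testing that rate reveals no penalty.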